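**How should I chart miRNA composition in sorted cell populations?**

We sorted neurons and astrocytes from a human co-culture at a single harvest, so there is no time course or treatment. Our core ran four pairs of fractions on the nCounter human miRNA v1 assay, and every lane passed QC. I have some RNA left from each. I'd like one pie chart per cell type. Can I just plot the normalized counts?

**Best answer**

Look up miR-124 in the unfiltered export first. You would expect plenty in neurons, yet v1 can leave it at background even when qPCR suggests it is the main species. Your pie could lack its largest slice, and neither lane QC nor validating the big slices would tell you.

Run qPCR on each fraction for miR-124 and anything else expected but missing. Include two or more anchors, meaning miRNAs that both platforms quantify well in that fraction. Check that neuron-to-astrocyte fold changes of detected miRNAs agree between platforms.

Using positive-control-normalized counts, work out this value for each anchor in each sample:

Missing miRNA counts = anchor counts × 2^(Cq anchor − Cq missing miRNA).

Average the values, overwrite the failed reading, and recalculate every slice from the new total. Label the added slice as qPCR-derived and approximate, and show how much it varies between anchors.

The gap is only thinly documented and its cause is unknown, so ask the core to run a known positive RNA. If qPCR shows that your missing candidates really are scarce, plot what you have.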